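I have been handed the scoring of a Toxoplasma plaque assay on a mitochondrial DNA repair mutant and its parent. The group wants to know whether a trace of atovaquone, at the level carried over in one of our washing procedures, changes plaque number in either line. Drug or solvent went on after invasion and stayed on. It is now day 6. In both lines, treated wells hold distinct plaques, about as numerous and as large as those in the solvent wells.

A repair mutant in atovaquone makes me think about when to fix. Such parasites can survive the drug while growing too slowly to clear the monolayer by days 5–7. The treated wells then look empty or sparse, and a routine count scores living parasites as dead. If I had wells like that, I would look for healthy vacuoles on a spare plate and keep the drug on until about day 12.

These treated wells, however, already hold roughly as many plaques as their controls, at the same size. The parasites that could form plaques have done so on schedule, which leaves no missing population to wait for. Another six days would only let the plaques merge.

I will fix all the plates today with methanol, stain with crystal violet, and count under the stereomicroscope, including the small plaques. For each line, I will calculate percent survival as 100 × treated plaques / solvent plaques. My report will give the variation between replicates, the concentration and the fixation day, and its conclusion will apply to this trace dose only.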